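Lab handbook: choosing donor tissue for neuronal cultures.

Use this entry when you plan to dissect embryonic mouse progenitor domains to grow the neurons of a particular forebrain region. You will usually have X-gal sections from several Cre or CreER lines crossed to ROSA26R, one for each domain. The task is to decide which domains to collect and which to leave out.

1. Shortlist domains whose maps stain the region, provided Cre in situs and, for CreER, no-tamoxifen controls are clean. These exclude misplaced recombination.
2. Before dropping a domain, verify efficient Cre activity ahead of neuron production, comparing pulse days for CreER. This matters most, because a true source can give a blank map, although suitable drivers label most adult forebrain neurons.
3. Immunostain several brains and a Cre-negative control for β-gal and a neuronal marker, because ROSA26R coverage varies from lab to lab. Cre-dependent double labeling in the region restores the domain to the shortlist. A faint known target sends you back to step 2.
4. Cross drivers that still give blanks to the Tau neuronal reporter separately, matching treatment, age and section levels. Sparse evidence suggests it uncovers extra neurons. Use several litters, since individuals vary.
5. Draw dissection boundaries from ROSA26R, because Tau does not show progenitors.
6. Collect every domain that reproducibly labels the region with either reporter. Leave out the others, logging "no contribution detected" with the conditions used.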